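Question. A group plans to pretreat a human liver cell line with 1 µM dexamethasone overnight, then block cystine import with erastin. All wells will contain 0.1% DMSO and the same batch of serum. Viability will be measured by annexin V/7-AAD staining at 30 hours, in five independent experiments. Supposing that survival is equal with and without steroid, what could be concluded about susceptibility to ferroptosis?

Model answer. A solvent effect is the obvious worry, but every well receives the same amount. More serious is that an evolving response is observed only at its end. Two groups can separate and meet again, because compensation or catching up removes the initial difference. For example, some monkeys' blood cells release interferon so briefly that an assay which begins trapping it late scores them as nonresponders.

Here, the transient event would be faster death in steroid-treated cells, erased as the controls caught up. A verdict of "no effect" would miss that sensitization, and could also miss protection still to come. The result would show only that survival is similar at 30 hours.

There is a specific reason to suspect this. In a kidney tubular line, dexamethasone causes more erastin-induced death at 16 hours and less at 24, so the curves meet in between. The probable explanation is that receptor-dependent ferritin induction restricts labile iron enough to overcome glutathione depletion. Liver cells may or may not behave alike.

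To find out, the group should fix the pretreatment and sample repeatedly from first deaths to widespread control death. At each time they should calculate viability with steroid and erastin divided by viability with vehicle and erastin. Reversal requires a treatment-by-time interaction and effects in opposite directions. They should also measure glutathione, ferritin heavy chain and labile iron early and late, including cells given steroid alone.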